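A yeast geneticist would naturally assume that giving two strains the same DNA label makes a fair comparison. But EdU, at a dose that normal cells tolerate, can trip a checkpoint and hold up replication in cells lacking the chromatin assembly factor CAF-1. The reason is unknown.

I find a similar warning about bacteria living in squid. A sensor for one of their internal signals works in culture, yet in the animal it can disrupt aggregation of the strain with the most signal, possibly through excessive reporter expression. In neither case does applying a probe uniformly make it inert.

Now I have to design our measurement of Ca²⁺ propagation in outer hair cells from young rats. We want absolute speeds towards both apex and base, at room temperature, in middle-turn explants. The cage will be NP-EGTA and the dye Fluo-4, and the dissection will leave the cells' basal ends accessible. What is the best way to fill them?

My instinct is to patch each base and give every cell an identical solution. But that solution binds the ion I'm timing, so I'd be standardising a disturbance. The cage is my EdU or sensor, and the two directions are my strains, treated alike but affected unequally. The resemblance is only one of pattern: here, fresh chelator from the pipette probably swallows Ca²⁺ coming towards it. I could underestimate baseward speed threefold and report a twofold directional bias of my own making.

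Unlike those researchers, I can't switch to a passive label, but I can do without the pipette and its known concentrations. I'll load intact cells for 40 minutes at 37°C with both compounds as AM esters, 20 µM each, in DMEM containing 250 µM sulfinpyrazone. Then I'll rinse three times in L-15 and immediately flash one end of an unpatched cell, starting at 5 ms. I'll compare directions only within a batch and between responses of similar size.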